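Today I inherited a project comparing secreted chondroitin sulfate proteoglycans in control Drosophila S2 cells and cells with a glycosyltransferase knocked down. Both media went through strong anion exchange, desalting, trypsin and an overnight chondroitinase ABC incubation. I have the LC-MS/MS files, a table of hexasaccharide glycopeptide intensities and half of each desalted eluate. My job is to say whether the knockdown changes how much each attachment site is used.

I cannot read site usage from this table yet. Nucleic acids shed into medium follow glycosaminoglycans through the column and can hold back chondroitinase until octasaccharides are the main product. If one culture shed more, its hexasaccharide signal could fall with no change in occupancy.

I can search the files again today. The serine modification becomes 993.2809 + 379.1115n + 79.9568s Da, where s counts sulfates and n counts additional disaccharides, from zero through four. I will look especially for 1372.3924 and 1452.3492 Da, and pool charge states, adducts and sulfate losses for each length.

The real remedy is at the bench. Both saved eluates get benzonase in 50 mM Tris-HCl at pH 8.0, supplemented with 2 mM MgCl2 and 1 mM CaCl2, for two hours at 37 °C. After heating and washing by ultrafiltration, I can repeat the trypsin and lyase digestions.

I do not know how large the effect is in insect cultures, so I will carry untreated portions alongside. Long remnants that recede with nuclease reflect the preparation, and I should not attribute them to the knockdown.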